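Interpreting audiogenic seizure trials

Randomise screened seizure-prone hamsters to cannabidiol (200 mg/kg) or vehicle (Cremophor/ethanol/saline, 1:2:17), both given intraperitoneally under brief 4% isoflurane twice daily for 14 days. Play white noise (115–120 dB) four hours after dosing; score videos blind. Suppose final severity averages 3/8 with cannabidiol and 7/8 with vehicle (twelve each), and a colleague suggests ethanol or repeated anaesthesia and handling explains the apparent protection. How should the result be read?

Your colleague is right that ethanol and isoflurane can suppress seizures, and repeated handling can alter susceptibility. However, both randomised groups received the same vehicle, anaesthesia and injections, so those exposures alone cannot explain a four-point difference. The controls also still score 7 out of 8, leaving little room for much protection from the procedure. Brief isoflurane should have washed out by four hours. Assuming an injection volume of 2–5 mL/kg, the 10% ethanol delivers roughly 0.2–0.4 g/kg, which hamsters should also have cleared by then.

Cannabidiol could conceivably enhance or prolong those agents' effects, but it would have to keep small, short-lived exposures strongly active for hours, which is much less plausible than its own anticonvulsant action. Another consideration is that 200 mg/kg could reduce movement and thereby lower a behavioural score. Ordinary sedation is unlikely to conceal full convulsions, though, and impairment sufficient to do so should be obvious on the videos before the noise starts.

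Read the result as evidence that this cannabidiol regimen reduced audiogenic seizure severity by about four points relative to matched vehicle treatment, measured four hours after dosing at the end of 14 days. Ethanol, anaesthesia and handling are already controlled for and do not explain away the protection. A mean of 3 supports reduced severity, without implying that seizures were abolished.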